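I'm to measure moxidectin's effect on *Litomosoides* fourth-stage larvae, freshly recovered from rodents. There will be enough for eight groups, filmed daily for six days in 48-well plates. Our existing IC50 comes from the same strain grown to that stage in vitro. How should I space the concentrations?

My starting figure was obtained from worms that never grew in a host. Organisms kept in substitute surroundings often give way to treatments that they'd tolerate in their real ones. I remember that targocil stops staphylococci growing in broth, yet much larger doses can fail to prevent their wall polymer building up in serum, for reasons still unexplained.

If our cultures are similarly misleading, a narrow series will leave everything moving, and I might call the drug inactive. I don't know that for this species. In heartworm, however, limited evidence puts the moxidectin IC50 at about 50–65 µM for host-reared L4, against 0.3 µM for cultured ones, which are motile but underdeveloped.

I won't borrow that multiplier. I'll use a solvent-matched control and seven doses, from our cultured IC50 up to 300–1,000 times it, stopping sooner if the drug precipitates in complete medium. Cultured larvae will run alongside, and the two curves should show whether this worm shifts too.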